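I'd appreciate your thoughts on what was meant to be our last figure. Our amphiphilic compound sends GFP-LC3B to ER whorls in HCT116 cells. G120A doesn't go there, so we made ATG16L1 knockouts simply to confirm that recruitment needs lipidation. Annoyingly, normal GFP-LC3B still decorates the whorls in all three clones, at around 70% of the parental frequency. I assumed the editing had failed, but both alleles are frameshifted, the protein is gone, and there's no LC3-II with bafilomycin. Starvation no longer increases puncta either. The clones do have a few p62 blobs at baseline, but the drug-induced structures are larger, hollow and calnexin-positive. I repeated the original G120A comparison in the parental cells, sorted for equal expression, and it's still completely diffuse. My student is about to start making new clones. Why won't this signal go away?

Hold off on new clones, because your knockouts sound real. Most likely, unlipidated LC3B binds a protein on the whorls. G120A can stay diffuse in parental cells even when lipidation is dispensable. Endogenous lipidated LC3 may outcompete it, though that explanation is unproven. The knockout lacks that pool and accumulates receptors such as p62.

1. Put G120A into the knockouts, which is the missing comparison. Run wild type alongside, each with a vehicle control to account for the p62 blobs. Recruitment of both to calnexin-positive whorls shows lipidation is dispensable.

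2. Test G120A/F52A/L53A alongside it. Loss of signal implicates receptor docking, so stain for p62, TEX264 and FAM134B, then deplete whichever is enriched.

3. If only wild type goes, remove ATG7 and blot for GFP-LC3B-II after your compound, to check for conjugation that bafilomycin missed.

If G120A is recruited, your figure can say that LC3B reaches whorls without lipidation when endogenous ATG8 conjugation is absent.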